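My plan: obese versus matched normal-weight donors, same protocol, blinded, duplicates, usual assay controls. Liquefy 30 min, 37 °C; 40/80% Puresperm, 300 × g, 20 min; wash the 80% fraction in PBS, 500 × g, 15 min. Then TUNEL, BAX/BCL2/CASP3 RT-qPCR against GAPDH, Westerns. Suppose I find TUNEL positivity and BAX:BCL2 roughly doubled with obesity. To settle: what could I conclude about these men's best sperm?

The 80% fraction is enriched for dense, mature, motile sperm, so these measurements describe cells that have already passed selection. Could the spins themselves produce the apoptotic signs? These forces are gentle and routine, the gradient removes many oxidant-producing cells, and both groups get identical handling. Mature sperm are also essentially transcriptionally silent, so they won't induce BAX during preparation. Handling is an implausible source of a twofold difference.

I could conclude that even the best sperm from obese donors show more DNA fragmentation and a more pro-apoptotic BAX:BCL2 balance, probably acquired before ejaculation. Gradient selection therefore does not remove the difference associated with obesity.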